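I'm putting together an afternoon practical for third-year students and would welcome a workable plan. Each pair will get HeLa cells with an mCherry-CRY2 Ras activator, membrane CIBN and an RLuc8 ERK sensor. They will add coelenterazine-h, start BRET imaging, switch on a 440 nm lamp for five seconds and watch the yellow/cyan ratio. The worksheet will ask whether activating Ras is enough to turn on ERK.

With that lamp, students would get a rising ratio even from cells with no Ras switch. Five seconds at 440 nm cuts the sensor's cyan emission and mimics ERK activation, with luminescence returning in two minutes or sooner. Equip the stations with 490 nm illumination, filtered to eliminate 440 nm, which operates CRY2 without producing that misleading signal.

Set each shutter for one 100 ms pulse at 55 µW/cm², and give every pair three dishes. In the first, they watch mCherry relocate to the membrane, proving that the pulse works. The second contains the sensor without CRY2. They add substrate, take baseline images, pulse, and graph cyan, yellow and the ratio for the following three minutes. The third holds the complete system and answers the worksheet question.

Rehearse this at every station. Wherever the second dish's ratio moves, dial the light down and retest the first two dishes. Then print the handout with the 490 nm settings that give recruitment in dish one and a horizontal ratio trace in dish two.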